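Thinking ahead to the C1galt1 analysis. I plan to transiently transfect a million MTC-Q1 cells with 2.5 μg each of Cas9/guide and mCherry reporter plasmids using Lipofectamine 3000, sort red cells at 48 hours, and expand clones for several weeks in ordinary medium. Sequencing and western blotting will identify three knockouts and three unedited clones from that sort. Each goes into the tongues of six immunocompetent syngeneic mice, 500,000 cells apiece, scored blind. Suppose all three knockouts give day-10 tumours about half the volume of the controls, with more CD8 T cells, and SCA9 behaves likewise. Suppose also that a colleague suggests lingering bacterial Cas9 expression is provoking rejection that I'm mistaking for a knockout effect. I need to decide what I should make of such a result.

Cas9 can be immunogenic in mice, so I ask whether the knockouts would carry more of it than the controls. Both went through the same transfection, sort and cloning. The unedited clones may have received less Cas9 plasmid, so exposure needn't cancel exactly. However, growing one cell into millions takes over twenty doublings, diluting plasmid and protein roughly a millionfold or more.

Persistence would therefore require integration. That happens occasionally, but nothing here selects for it. To explain the result, expressed Cas9 or mCherry would have to persist in all three knockouts, largely spare the controls, and repeat that pattern in SCA9. I find that unlikely, and a Cas9 blot on the existing lysates would address the colleague's suggestion cheaply.

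I also consider off-target editing, which could track with successful cutting. It would need to recur across independent clones in both lines and itself restrain tumours, making it a much weaker explanation than the verified knockout.

I would read the result as C1galt1 loss reducing early tumour growth, accompanied by greater CD8 infiltration, with lingering Cas9 an improbable cause. Claiming that CD8 cells cause the reduction would take a depletion experiment.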